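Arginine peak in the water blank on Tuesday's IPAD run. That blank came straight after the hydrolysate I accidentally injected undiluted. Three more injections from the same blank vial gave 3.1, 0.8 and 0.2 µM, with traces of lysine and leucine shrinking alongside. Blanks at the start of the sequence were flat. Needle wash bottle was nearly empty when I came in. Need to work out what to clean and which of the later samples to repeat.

This is carryover from the undiluted hydrolysate, probably worsened by the low needle wash. The roughly fourfold drop per injection clears the blank vial and points to the injector.

1. I'll replace the wash, prime out any air, and flush the needle, port and loop several times.
2. Then I'll run a high standard and two fresh blanks, aiming for under 20% of my lowest standard's area.
3. If peaks persist, I'll run the gradient without injecting. A clean trace means inspecting the rotor seal and needle seat, while peaks call for the manufacturer's column wash.

I'll repeat the hydrolysate diluted, plus any samples injected before that 0.2 µM blank. Afterwards, carryover should be negligible above about 4 µM as injected, so I'll repeat only lower samples, those with failed bracketing QCs and, if the wash ran dry, those following concentrated samples.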